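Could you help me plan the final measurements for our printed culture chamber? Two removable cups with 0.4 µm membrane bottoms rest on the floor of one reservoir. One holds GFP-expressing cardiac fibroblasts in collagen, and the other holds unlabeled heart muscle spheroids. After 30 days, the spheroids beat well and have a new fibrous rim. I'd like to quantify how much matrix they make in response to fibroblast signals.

First establish whose rim it is. Your cups share a floor, as standing inserts do, and over weeks fibroblasts may reach the other cup and deposit matrix there. Neither beating nor collagen staining excludes that. Findings vary among laboratories, so test your own chamber.

Image the spheroids before rinsing. Stain the floor and both membrane faces for nuclei, then examine rim sections for GFP against source gel and unexposed spheroids. Report the fraction of chambers with crossover, and analyze matrix with and without them. Use filtered conditioned medium to test whether signals alone suffice.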